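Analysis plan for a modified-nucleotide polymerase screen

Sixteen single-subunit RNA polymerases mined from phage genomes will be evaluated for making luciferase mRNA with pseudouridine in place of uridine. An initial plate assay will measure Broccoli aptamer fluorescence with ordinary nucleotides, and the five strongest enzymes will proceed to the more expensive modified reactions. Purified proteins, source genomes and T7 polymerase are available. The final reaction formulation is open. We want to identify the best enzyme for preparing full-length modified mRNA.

The primary screen will be run at both pH 6.5 and pH 7.5, and no enzyme will be eliminated until both readings are available. Certain T7 and SP6 relatives produce approximately two to six times more short-aptamer fluorescence at 6.5. A cut made solely in the standard pH 7.5 buffer would undervalue any such candidate.

Each enzyme will first be assigned a promoter it recognises, because promoter choice can influence signal as much as pH. Where the source genome contains promoter-like motifs, we will test their consensus and several variants.

Reactions will transcribe a 240-nucleotide Broccoli aptamer for 4 hours at 37 °C with 10 µM DFHBI-1T, and T7 will be included in both conditions. The buffer must maintain the assigned pH, which Tris does poorly below 7. We will measure at 6.5 directly, since the gain is largely absent at 7 and low readings at 6 and 7 cannot exclude a peak between them. Any fuller profile will cover pH 6 to 9 at intervals of 0.5.

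An enzyme's score will be the greater of its two signals. We will report both values and advance the five highest scorers.

The known gain concerns aptamer fluorescence and may not extend to a long, pseudouridine-containing message. Each finalist will therefore transcribe the luciferase template with the modified nucleotide mix in parallel reactions at measured pH 6.5 and 7.5. Both will use the same buffer, initially Bis-Tris propane, subject to adjustment. Equal reaction volumes will be separated on a denaturing gel, and the endpoint will be the amount of full-length RNA.

T7 at pH 7.5 with the same nucleotides will be the benchmark, since the enzymes known to peak at 6.5 yield less than it does on mRNA-length templates even at that pH. We will adopt a candidate only if it matches T7's full-length yield, and will otherwise prepare the mRNA with T7.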